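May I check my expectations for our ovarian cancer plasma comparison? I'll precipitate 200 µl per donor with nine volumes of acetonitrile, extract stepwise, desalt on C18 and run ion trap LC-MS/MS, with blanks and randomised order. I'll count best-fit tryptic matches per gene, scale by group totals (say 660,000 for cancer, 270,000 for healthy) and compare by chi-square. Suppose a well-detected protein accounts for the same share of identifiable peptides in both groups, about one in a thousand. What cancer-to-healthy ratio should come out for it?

Follow a peptide from your protein through the procedure. It can be cut by plasma proteases while the tube waits, then carried down or left soluble in acetonitrile, and then retained or lost on C18. Unequal handling could change its representation, but your supposition of equal shares among identifiable peptides already includes those steps.

It then competes for selection in the ion trap. The cancer group supplies about 2.4 times as many matches, so you might worry that scaling leaves some of that advantage behind. That can happen for rare proteins near the detection limit, or if dynamic exclusion caps counts within a run. Here, however, you have hundreds of counts and an equal share, so the count grows in proportion to the total and the depth cancels. You should see about 660 matches in cancer and 270 in healthy plasma.

Expect a scaled cancer-to-healthy ratio of about 1.0, from a raw ratio of about 2.4. Counting noise alone gives a rough 95% range of 0.87–1.15, which donor variation will widen. A chi-square comparison of the raw counts against the group totals should usually show no difference.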